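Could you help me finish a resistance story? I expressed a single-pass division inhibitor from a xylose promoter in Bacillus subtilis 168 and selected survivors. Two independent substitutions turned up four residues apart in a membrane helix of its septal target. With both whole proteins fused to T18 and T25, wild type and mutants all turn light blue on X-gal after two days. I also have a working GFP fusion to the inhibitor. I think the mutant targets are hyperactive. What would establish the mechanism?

First find out whether the inhibitor still arrives at the septum. Your substitutions could share one face of a helix, which suggests a contact surface. Such changes can abolish recruitment in Bacillus without visibly altering a weak full-length two-hybrid signal. The evidence for this is limited and the cause is unknown, although overexpression or additional contacts might contribute.

Begin by rebuilding both mutations at the native locus, because a remaining wild-type copy would recruit inhibitor and hide the defect. Add your GFP fusion and a red division marker. For each strain, count marked rings and report the fraction containing GFP. Verify by immunoblot that the fusion is intact and comparably abundant. Should it turn over rapidly, remove the responsible protease from all the strains. Intact rings with diffuse GFP then indicate failed recruitment. This is your most informative experiment.

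Next, truncate the inhibitor and exchange its domains with those of a similarly oriented membrane protein. Record septal localization and growth inhibition separately. You want a stable segment that localizes by itself, even if it inhibits nothing. If you find one, repeat your plates with it against all three targets, next to the whole inhibitor. It may expose a difference your first plates missed.

Confirm any difference by co-immunoprecipitating segment and target from Bacillus, expressing mutant recovery relative to wild type across biological replicates. Then test specificity. Target depletion should disperse the inhibitor, whereas depletion of another complex member should not. Inhibitor substitutions at the suspected interface should eliminate localization and inhibition together. Use structure predictions only as support.

Finally, measure lengths without xylose, as hyperactive mutants tend to be short. If lengths are normal, localization is lost and segment binding falls, report impaired recruitment. If the inhibitor still arrives or the cells are short, pursue activation or tolerance.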